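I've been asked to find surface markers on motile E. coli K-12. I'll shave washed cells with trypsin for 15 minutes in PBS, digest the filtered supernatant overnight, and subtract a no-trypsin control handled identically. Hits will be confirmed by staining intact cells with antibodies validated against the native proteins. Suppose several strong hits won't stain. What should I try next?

Bad antibodies would be the usual suspect, but these recognise the folded proteins.

I'm less sure of my subtraction, which assumes that treating living cells leaves the background alone. If treatment changes what they release, or what I recover, some background survives as hits. In Salmonella, the soluble exported regulator FlgM can appear only after shaving, for unknown reasons. E. coli has similar export machinery, so I suspect the same, and I could be staining for proteins that were never attached.

Trypsin-only detection doesn't establish surface location, even with the control digested overnight. Before trying more antibodies, I'll return to the unsubtracted lists and sort them into surface-anchored, secreted and cytoplasmic proteins. I'll check each sample for lysis using ribosomal proteins and elongation factor Tu. Secreted proteins found only with trypsin will be recorded as showing protease-dependent recovery, and my next staining candidates will come from the anchored group.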